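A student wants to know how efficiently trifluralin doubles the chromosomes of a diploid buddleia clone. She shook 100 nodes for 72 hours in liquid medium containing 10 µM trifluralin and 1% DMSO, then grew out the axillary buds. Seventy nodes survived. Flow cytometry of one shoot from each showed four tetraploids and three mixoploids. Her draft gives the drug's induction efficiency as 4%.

A shoot can end up tetraploid by two routes. The drug may double its cells, or doubled cells may be there anyway, either carried in the stock or arising during shaking with solvent. That last source is thinly documented, but even axillary buds are not exempt.

Let b be the yield without drug and d the net change from adding it. The treated yield is t = b + d. Her 4% measures t, and equals d only if b is zero. Because b could be a few percent, it could explain everything.

To obtain b, she must repeat the treatment beside an equally large DMSO-only group, shaken and subcultured identically, and measure ploidy in one shoot per survivor in both. Then d = t − b, reported with a confidence interval and Fisher's exact test. Even n control shoots with no polyploids only bound their rate below roughly 3/n, so excluding 5% takes about 60.

For now, she can report four tetraploids recovered after treatment, with trifluralin's contribution unknown.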